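# More transcription factor can mean less coactivator in a DNA pulldown

When a purified, truncated nuclear receptor on DNA beads captures proteins from nuclear extract, about four times its best input recovers less coactivator. This happens even when unbound receptor is removed before adding extract, so generous loading can make a good recruiter look weak. Your best bet is to set each isoform's input by recovery of a known coactivator.

Expect the truncated form to work best at roughly one eighth the input mass of the full-length form, despite similar DNA binding. This is not a like-for-like comparison: the proteins are prepared separately and only the full-length form receives agonist, so preparation quality or ligand could contribute to the gap.

The cause of the decline is unknown. Much less receptor remains on the beads after extract incubation and washing, and any released into the extract might sequester coactivators. Alternatively, crowding or aggregation might mask its binding surfaces.

If you are setting up a new factor, template or extract, run the complete pulldown with no factor and with one quarter, one and four times your planned input, blotting for a known coactivator and retained factor. Try the peak or lowest plateau input first, extending the series if recovery is still improving at either end and confirming any decline with a second protein preparation.

Choosing inputs by coactivator recovery is workable, though not shown to give more accurate isoform comparisons than matched loading. Run the comparison as follows.

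1. Hold DNA and extract constant, for example at 2 µg and 1 mg, with a 45-minute extract incubation and identical washes. Include agonist where needed.
2. Use each isoform's titrated input. Reasonable starting points for titration are 0.25 µg of truncated receptor and 2 µg of full-length receptor.
3. Compare isoforms on one gel in each of three independent pulldowns. Use an antibody against a shared epitope and a loading control that binds the DNA beads independently of the factor.
4. Report absolute recovery and (coregulator signal − no-factor signal) / factor retained after the final wash.
5. Confirm isoform differences in cells, for example by chromatin immunoprecipitation.

The decline holds for the androgen receptor variant ARv7 recruiting CARM1 and E6-AP from HeLa nuclear extract onto naked DNA with three androgen response elements. Agonist-bound full-length receptor shows no such decline up to about 2 µg, so loading that much remains reasonable. Check before assuming that it tolerates more, or that other factors or chromatin templates tolerate high inputs.

By default, titrate each isoform through the complete pulldown, use the input that best recovers a known coactivator, and accept unequal amounts.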